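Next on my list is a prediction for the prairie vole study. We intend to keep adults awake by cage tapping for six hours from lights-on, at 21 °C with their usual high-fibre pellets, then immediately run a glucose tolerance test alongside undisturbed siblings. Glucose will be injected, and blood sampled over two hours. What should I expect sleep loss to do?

I'm tempted to write "worse tolerance". But the treatment also changes the hours available for feeding and moving, just before an assay sensitive to both. In any such design, recent energy balance can masquerade as the intended variable.

Voles that nibble throughout could look intolerant merely from having eaten. Voles that run short could look fasted. I can't predict which. Mice on this schedule may lose about 5% of their weight despite free food, and labs diverge, with intake unchanged or more than doubled. For voles, that's only grounds to check.

Before predicting anything, I'll measure intake minus spillage, and compare post-session weights with each vole's own at that hour on two baseline days. More eating means matching intake or pulling food from both groups, while still watching for a deficit. Lost weight means pair-feeding falls short, so I'll add undisturbed voles fasted to an equal loss, confirm that they sleep, and test all three groups at the same hour without refeeding.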